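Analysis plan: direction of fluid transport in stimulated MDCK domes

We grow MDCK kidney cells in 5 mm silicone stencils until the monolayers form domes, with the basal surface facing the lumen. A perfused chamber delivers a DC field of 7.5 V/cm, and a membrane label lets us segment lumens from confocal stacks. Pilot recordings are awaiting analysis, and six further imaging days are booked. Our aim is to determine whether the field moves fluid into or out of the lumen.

The primary analysis will use only domes whose surroundings are verified to be stationary. The field also drives collective migration, called electrotaxis, which probably damages the dome's rim. A dome can therefore deflate while transport is inward, and additional untreated replicates would only repeat the wrong sign.

We will first titrate the PI3K inhibitor LY294002 on flat monolayers at 7.5 V/cm, starting near 25 µM and selecting the dose that brings velocity along the field closest to zero. We will not add a safety margin, because about 50 µM can reverse migration. Blebbistatin is unsuitable because it relaxes the wall.

Stencils will be removed before dosing, since silicone can absorb the drug. Cultures will be preincubated for one hour and perfused at the same concentration. Field and sham groups, each with and without inhibitor, will undergo one hour of baseline, four of stimulation or sham, and three of recovery. Stacks with 1 µm slices will cover each dome and its surroundings every ten minutes. Each volume will be divided by its own baseline.

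Because stalling can be uneven, eligibility will depend on measured speed around each dome. An analyst blind to volume will set one cutoff from sham motion and apply it to all groups. Migrating domes will be reported separately.

The primary contrast is normalized volume in stalled, stimulated domes against drug-treated shams. We expect inflation, since the field appears to fill lumens whichever surface faces inward. We will check that deflation gives way to inflation as local speed falls, and test whether ouabain, bumetanide or CFTR inhibition reduces the gain. Persistent deflation will count as outward transport only after movement and leaks are excluded.

We will report a direction rather than a rate, because the supporting evidence is narrow and the inhibitor may itself alter transport.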